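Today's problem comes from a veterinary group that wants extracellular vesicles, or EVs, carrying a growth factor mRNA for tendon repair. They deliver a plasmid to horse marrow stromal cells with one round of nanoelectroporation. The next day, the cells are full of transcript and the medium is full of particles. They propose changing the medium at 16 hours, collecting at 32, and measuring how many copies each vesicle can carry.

Notice that medium change at 16 hours. It could send their best vesicles down the drain.

We imagine that export must trail transcription by many hours. After nanoelectroporation, however, EV mRNA can peak alongside cellular mRNA, at around 8 hours. Particle release crests later, near 12, and vesicle cargo drops quickly while the cells are still expressing and secreting. So neither of their observations shows that loading continues.

What should they do? Collect and replace the medium every 4 hours from the pulse through hour 32, with untreated and buffer-porated cells alongside. Purify small EVs by size exclusion and treat the RNA with DNase. For each interval, count particles, N, and measure transcript copies, M, against synthetic mRNA standards, including reactions without reverse transcriptase.

Now keep running totals. ΣM is your yield, and ΣM/ΣN is your copies per vesicle. Stop when another interval brings plenty of particles but little message.

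I would pencil in 0–16 hours. Those timings rest on limited evidence from one human cell type, though, so the horse cells must set the final window.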